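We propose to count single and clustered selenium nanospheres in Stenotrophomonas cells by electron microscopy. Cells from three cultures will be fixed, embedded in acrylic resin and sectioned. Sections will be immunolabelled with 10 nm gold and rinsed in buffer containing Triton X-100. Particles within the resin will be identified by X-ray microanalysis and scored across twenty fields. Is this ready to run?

Mistaking gold for selenium is no concern, since microanalysis distinguishes them. I did pause over a supposedly gentle wash preceding a clustering measurement, because even slight disturbance of a protective coat can let particles stick.

In suspension, 2% Triton can aggregate these spheres more than boiling 10% SDS, despite stripping less of their lipid-rich cap. SDS has unexplained, inconsistent effects on size too. Reports vary between laboratories, so with suspensions you should check composition and aggregation independently after either detergent.

To aggregate, though, particles must be free to move and meet. Yours will be locked in cured resin before any detergent arrives, so the rinse cannot bring them together. Keep the Triton and score the sections as proposed, with no additional control.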